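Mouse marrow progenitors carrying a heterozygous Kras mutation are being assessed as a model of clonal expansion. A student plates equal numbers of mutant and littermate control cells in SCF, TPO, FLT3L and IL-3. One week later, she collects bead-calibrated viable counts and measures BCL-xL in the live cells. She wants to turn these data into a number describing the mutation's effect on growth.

With average division rate b and death rate d, N = N₀exp[(b − d)t]. Equal inputs therefore give R = mutant/control yield = exp[(Δb − Δd)t], where Δ means mutant minus control.

Both differences depend on cytokines, so R is medium-specific. Human iPSC-derived KRAS(G13C) progenitors can lead in SCF plus FLT3L yet lose with IL-3. Survivors' BCL-xL measures neither rate.

Consequently, measure R in SCF plus FLT3L with and without IL-3, alongside the full cocktail. Findings vary between laboratories and may not transfer to mice, so check whether R actually crosses one.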